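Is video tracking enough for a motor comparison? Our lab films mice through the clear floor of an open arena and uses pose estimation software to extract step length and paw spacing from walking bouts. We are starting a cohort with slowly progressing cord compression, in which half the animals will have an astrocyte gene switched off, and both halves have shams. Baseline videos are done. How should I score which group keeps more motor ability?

Score it with end-of-study swim speed and rotarod latency against shams, and run von Frey and tail flick assays whenever you film. Switching off the gene could leave mice more capable but more tender. However accurate your tracking, their protective short steps and spread paws would resemble weakness and invert the comparison. Swimming helps because water supports the body. Save all rotarod exposure for the finish, as it might double as physiotherapy. Little direct evidence ties such steps to pain, so refilm after an analgesic that doesn't sedate.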